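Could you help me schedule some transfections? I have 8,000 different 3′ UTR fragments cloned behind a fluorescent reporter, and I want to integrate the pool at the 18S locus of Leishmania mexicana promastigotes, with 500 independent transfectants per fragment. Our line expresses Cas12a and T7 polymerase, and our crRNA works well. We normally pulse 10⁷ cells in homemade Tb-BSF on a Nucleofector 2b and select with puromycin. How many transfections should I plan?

The usual approach is to repeat your routine transfection, but at roughly 5,000 transfectants each, your four million would take about 800 cuvettes. Keep Cas12a cutting and switch to the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient, with ten times your usual cell load.

Cuvettes equal variants × coverage ÷ (cells per cuvette × efficiency). At 10⁸ cells and 1%, you need four, so order eight.

For each, heat-sterilize 10 µg of linearized donor plus 10 µg of crRNA template in 20 µL of water. Wash 10⁸ cells in Tb-BSF, resuspend in 100 µL of kit reagent, add the DNA, and pulse once with X-001 in the kit's cuvette. Recover in 20–50 mL. After six hours, add 40 µg/mL puromycin, maintaining Cas12a selection.

The kit's advantage rests on one laboratory's work, so pilot one cuvette. Measure efficiency by limiting dilution before appreciable growth, as −ln(fraction of empty wells) ÷ input cells per well, and recalculate. Repeat this for the real pool, passage more than four million viable transfectants, and sequence against the plasmid library.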